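Why would a busy process leave so little trace? I've been reading about a yeast assay that measures self-digestion by the buildup of an activated enzyme. An active mutant can look normal in rich medium, probably because rapid division keeps diluting the enzyme.

Mouse lymph nodes show the converse. A suppressed response can leave more T cells in the node, probably because they are detained while those in controls depart. Both measurements depend on how long things stay. Now to my own job.

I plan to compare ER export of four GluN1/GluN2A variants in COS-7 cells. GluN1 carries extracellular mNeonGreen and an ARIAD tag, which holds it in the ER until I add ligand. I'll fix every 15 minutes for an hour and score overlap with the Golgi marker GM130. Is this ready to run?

I'd be judging flow from the contents of a stopover, which stays nearly empty unless arrivals linger. My Golgi is the lymph node, and onward transport could drain the signal as division seems to in yeast. Normal receptors would then look ER-retained.

In HEK293 cells, GluN1/GluN2A can reach the surface within 60 minutes without detectable Golgi enrichment, although GluN1/GluN3A does collect there. Fast transit is only one possible reason, alongside bypass or a small exported fraction. Labs disagree, and for COS-7 this is just a suspicion.

So I'll first run both Golgi and surface readouts on wild type, with GluN1/GluN3A at 0 and 30 minutes as a Golgi control. If that control rises while mine stays flat but reaches the surface, I'll compare variants by anti-mNeonGreen staining of unpermeabilized cells, 60 minutes after adding 1 µM ligand.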